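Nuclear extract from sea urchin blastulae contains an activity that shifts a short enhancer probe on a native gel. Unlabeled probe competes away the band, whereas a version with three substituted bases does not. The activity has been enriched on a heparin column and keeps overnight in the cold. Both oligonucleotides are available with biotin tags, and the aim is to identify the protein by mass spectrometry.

Use two rounds of binding, exchanging bead types between them. A single wild-type versus mutant comparison can hide the factor among sticky proteins, and some factor reaches the mutant eluate, so subtraction may erase it.

1. Bring the fraction to gel-shift salt, add titrated poly(dI-dC), starting near 15 µg/mL, and halve it.
2. Incubate one half with mutant beads and the other with equally loaded wild-type beads for an hour in the cold. This preclears both and depletes the factor from the second.
3. Assay the supernatants. Activity should largely disappear only after wild-type beads. Substantial loss on mutant beads rules out the method.
4. Incubate the mutant-bead supernatant with **fresh wild-type beads**, and the wild-type-bead supernatant with **fresh mutant beads**.
5. Wash identically, elute in steps to 1 M KCl, and submit the active fraction with its matching control.

Background will persist, so rank enriched proteins by spectra and distinct peptides, then test the leaders singly and together. Evidence for this design is limited, so confirm that translated candidates reproduce the shift and that antibodies supershift the native band.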